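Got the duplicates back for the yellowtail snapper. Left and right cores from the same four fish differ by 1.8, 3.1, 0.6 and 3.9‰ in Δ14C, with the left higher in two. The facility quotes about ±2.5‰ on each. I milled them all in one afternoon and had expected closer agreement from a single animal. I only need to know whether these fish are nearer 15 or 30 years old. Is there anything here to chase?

No, there is nothing to chase. With ±2.5‰ on each measurement, read as the usual one sigma, two identical samples would differ by about 2.8‰ on average and by up to 7‰ in 95% of pairs. Yours average 2.4‰, and neither side is consistently higher. Coming from one animal doesn't make the cores agree any better than the instrument can measure them.

That precision is ample for your question. Regional Δ14C has fallen by roughly 2 to 3‰ a year in recent decades, so birth years 15 years apart on the decline should differ by 30‰ or more. Your worst pair amounts to less than two years.

To finish the job:

1. Average each pair and treat it as one fish, with an analytical uncertainty of about ±1.8‰.
2. Subtract 15 and 30 from each capture year, and read the expected values from the regional reference series.
3. See which value the mean matches, allowing for scatter in the reference, which usually leaves a few years' uncertainty either way. If these are archived fish and the older birth year falls before about 1980, check the rising limb too, and use the ring count to choose if both dates fit.

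Report the duplicates as your repeatability check (the pooled standard deviation is 1.9‰), and spend any remaining analyses on single cores from more fish.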